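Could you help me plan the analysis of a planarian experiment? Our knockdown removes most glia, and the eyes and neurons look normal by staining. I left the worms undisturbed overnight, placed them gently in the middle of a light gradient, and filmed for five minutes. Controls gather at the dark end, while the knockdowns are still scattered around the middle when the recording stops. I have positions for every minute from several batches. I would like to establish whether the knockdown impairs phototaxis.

Positions like these arise when controls move steadily away from light while the other animals either travel little or travel without a consistent direction. Glial loss can be missed when rested worms perform almost normally, and that is when it pays to retest after 20 minutes of shaking under a lamp. Your knockdowns already fail after a quiet night. Rest is hiding nothing you need for this question, so analyze the ordinary assay you have.

Give darker positions higher scores and include every worm, whether or not it arrived. For minutes one through five, compare each group's mean with the arena midpoint by one-sample t-tests with Bonferroni correction. Then compare knockdowns directly with controls in a model that accounts for batch and repeated readings of each animal. That direct comparison answers your question.

Next, extract speed and heading from the videos to see whether locomotion or orientation is affected, and confirm depletion in the animals you filmed. Attribute any impairment to the knockdown, since the gene may also have roles outside glia.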